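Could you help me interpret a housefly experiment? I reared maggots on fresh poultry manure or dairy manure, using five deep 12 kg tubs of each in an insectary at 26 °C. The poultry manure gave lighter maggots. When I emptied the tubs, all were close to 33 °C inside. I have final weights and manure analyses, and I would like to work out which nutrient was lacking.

Hold off on choosing a nutrient. Deep, moist manures heat themselves on different schedules, so tubs that agree when emptied may have been far apart earlier. Repeat the rearing, probing every tub's centre and weighing a maggot sample at least daily from setup. Plot both against time, compare the height, timing and length of the temperature peaks, and see whether growth slowed during or after them. If the histories differ, report the combined effect of the manure and the conditions it created. For now, earlier temperatures are unknown, and both heat and nutrition remain possible.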